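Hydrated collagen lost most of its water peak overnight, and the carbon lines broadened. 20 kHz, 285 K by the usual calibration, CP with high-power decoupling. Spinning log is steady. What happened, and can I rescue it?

Most likely the sample dried out through the cap, helped by decoupling heat, and that is usually reversible. A slow leak needn't disturb spinning, and the usual temperature calibration leaves out RF heating, which can be considerable in wet, salty samples.

Weigh the rotor before opening it and compare with its packed mass, if you have that. Then retune and take a one-pulse proton spectrum with a wide window and long delay. The possibilities, in order, are these:

1. The water escaped. Lower mass and a smaller proton integral confirm it. Add water to replace the loss, or about 1 µL per mg of dry collagen, and leave it sealed overnight at 4 °C. Use pure water, because the buffer salts stayed behind.
2. The collagen also overheated. Suspect this if rehydration doesn't restore the original carbon shifts and linewidths, or the material turns to gel. Hydrated fibrils denature around 60 °C, and acid-swollen or soluble collagen nearer 40 °C. Denaturation means a fresh sample.
3. The probe tuning drifted, weakening both the proton pulse and the decoupling. The mass will be unchanged, and retuning should restore both spectra. Check the proton 90° pulse too.

Freezing would look similar, but is implausible at a true 285 K unless the cooling control failed, which the temperature log will show.

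For the next run, use a new cap with silicone sealing plugs or a sealed insert rated for your speed. Spin for an hour and reweigh before committing to a night. Keep decoupling around 70 to 80 kHz, acquisition to 10 to 15 ms and the recycle delay at 3 s or more. If the experiment allows, spin at 10 to 12 kHz, which reduces the centrifugal squeezing of water from the fibrils.

Record in hourly blocks with a proton spectrum between them. The water integral reveals leaks early, its shift reveals heating (about 0.01 ppm upfield per kelvin), and you keep the good blocks.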